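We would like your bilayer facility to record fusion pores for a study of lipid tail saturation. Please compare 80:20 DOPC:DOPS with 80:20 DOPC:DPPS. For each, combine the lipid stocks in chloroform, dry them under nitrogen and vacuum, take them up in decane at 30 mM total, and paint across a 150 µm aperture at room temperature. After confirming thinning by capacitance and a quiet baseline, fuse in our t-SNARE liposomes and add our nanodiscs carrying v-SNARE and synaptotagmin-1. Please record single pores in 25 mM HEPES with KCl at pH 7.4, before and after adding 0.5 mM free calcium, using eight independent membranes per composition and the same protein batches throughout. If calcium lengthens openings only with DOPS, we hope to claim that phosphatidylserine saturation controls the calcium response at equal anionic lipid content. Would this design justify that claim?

DOPS and DPPS carry the same headgroup and charge, so equal proportions in chloroform appear to isolate the effect of their tails. Shared protein batches remove one major source of variation, eight independent membranes guard against an unusual bilayer, and recording before and after calcium gives each preparation its own baseline. Lipid introduced by the t-SNARE liposomes and residual decane are common to both arms, making them less obvious sources of a systematic difference.

The claim, however, requires equal anionic content in the finished bilayers. DOPS is fluid at room temperature, whereas hydrated DPPS melts only above about 50°C. A charged lipid with such tightly packing tails is also difficult to disperse in cold decane. Here the dried film must deliver 6 mM DPPS into that solvent, and although DOPC may help carry it, some could remain on the vial or in aggregates. A painted bilayer then draws its lipids from a much larger surrounding reservoir, with no guarantee that it takes them in the proportions supplied.

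Neither quality check would reveal such a loss. Nearly pure DOPC thins well, has an ordinary capacitance and gives a quiet baseline. It can also support SNARE-mediated pores. Yet calcium-dependent membrane binding by synaptotagmin-1 relies heavily on anionic lipid, so a bilayer short of phosphatidylserine could lose the calcium response for that reason alone. That is exactly the hoped-for result, and all eight membranes could reproduce it because they share one preparation method. Any DPPS that did enter might also segregate into ordered domains, but that would at least be a consequence of saturation at the stated composition.

The design therefore would not justify the claim as written. The extent of depletion is uncertain, but it is too plausible to leave untested. Before using the proteins, the facility should compare the surface potentials of both painted compositions, using nonactin-mediated potassium conductance calibrated against DOPC with graded amounts of DOPS. Pore recordings should follow if the charges match, and otherwise the DPPS preparation must be corrected before any effect is assigned to saturation.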